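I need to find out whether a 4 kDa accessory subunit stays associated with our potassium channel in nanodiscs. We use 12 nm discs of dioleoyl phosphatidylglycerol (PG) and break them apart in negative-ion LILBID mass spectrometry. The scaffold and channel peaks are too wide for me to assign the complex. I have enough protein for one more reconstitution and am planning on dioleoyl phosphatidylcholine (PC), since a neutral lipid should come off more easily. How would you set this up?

In LILBID, anionic or hydrogen-bonding headgroups leave no extra lipid on the scaffold. Dioleoyl PC, PG and phosphatidylserine are retained about equally, so your swap is unlikely to help. PC stays high even with short chains.

Try dimyristoyl PG, which should roughly halve the load, and use 8 nm discs to shed a few more lipids if the channel fits. The evidence is limited to empty discs on one instrument, so compare empty-disc peak widths at fixed laser energy before spending your protein. Then confirm channel activity before assigning the complex.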